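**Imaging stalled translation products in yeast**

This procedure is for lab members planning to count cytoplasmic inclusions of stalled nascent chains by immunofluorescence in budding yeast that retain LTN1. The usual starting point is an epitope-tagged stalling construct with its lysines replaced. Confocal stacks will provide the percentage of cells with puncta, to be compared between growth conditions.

1. Choose the construct before booking the microscope. Lysine removal permits CAT tailing without guaranteeing aggregates: lysine-free GFP stalled at rare arginine codons shows none on blots of plain extracts.

2. Try the full Protein A design, comprising three N-terminal HA tags, lysine-free ZZ and junctions, a hammerhead ribozyme and in-frame GFP, without an intervening stop. It gives an aggregate-like smear for reasons still unknown, so changing only the protein may not work.

3. Blot first, because the evidence is limited to gel migration and does not establish puncta. Clear for five minutes at 1,000 g to keep aggregates, boil in SDS and transfer up to the wells.

4. Compare lysine-containing and stop-before-stall versions in wild-type and rqc2Δ cells to establish specificity. An ordinary reporter in ltn1Δ cells checks extraction and transfer.

5. Stain for HA, since the downstream GFP reports uncleaved mRNA. Image the same controls.

6. Begin counting only when the smear near the wells and the puncta both disappear without RQC2.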